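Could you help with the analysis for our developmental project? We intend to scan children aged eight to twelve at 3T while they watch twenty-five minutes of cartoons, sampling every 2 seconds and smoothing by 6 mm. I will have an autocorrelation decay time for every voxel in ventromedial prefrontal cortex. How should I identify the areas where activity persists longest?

Start by plotting each child's decay times against temporal signal-to-noise ratio (tSNR), the mean before denoising divided by the temporal standard deviation. In comparable scans of young adults, lower tSNR tends to accompany longer decay, so weak signal doesn't guarantee an underestimate. The cause is unsettled and labs report mixed results, so check the direction in your children.

If it is consistently negative, regress decay on tSNR and show the residual map beside the original. This unproven adjustment may remove real differences, so favour areas that stand out either way.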